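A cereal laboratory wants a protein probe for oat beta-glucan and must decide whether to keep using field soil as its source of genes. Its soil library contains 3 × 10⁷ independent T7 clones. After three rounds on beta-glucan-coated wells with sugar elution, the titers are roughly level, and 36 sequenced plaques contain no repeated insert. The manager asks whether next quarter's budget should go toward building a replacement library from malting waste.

Most people would first try a new source. Do these data justify that?

They do not. Net enrichment on glycan wells may be merely 10- to 15-fold per round. A binder cloned once would now have a frequency f of about 10⁻⁴ or less. Its chance of being picked, 1−(1−f)^36, is below 1%, and it would barely affect the titer. A good replacement library could look equally empty.

What should be done before the money is committed?

Continue panning the soil pool to round eight. Rounds required equal log(target odds / starting odds) / log(enrichment per round), with odds of f/(1−f). Climbing from one in 3 × 10⁷ to 10% takes six or seven. Keep each pool, sequence recurring inserts, and test their purified proteins for binding.

When would replacement become reasonable?

It becomes reasonable when a sufficiently long selection yields no verified binder. Because the assumed enrichment is uncertain, establish that length by tracking a known binder diluted equally far into insertless phage. Even then, soil binders may have been present but outcompeted.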